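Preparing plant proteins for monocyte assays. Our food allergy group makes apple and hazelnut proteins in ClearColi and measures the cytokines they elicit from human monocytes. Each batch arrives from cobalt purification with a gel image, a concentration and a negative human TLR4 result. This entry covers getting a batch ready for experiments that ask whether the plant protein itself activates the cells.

1. Dialyze into phosphate-buffered 150 mM NaCl, pH 7.4, and adjust to 1 mg/ml. Reserve some untreated protein as your reference.
2. Use polymyxin B resin despite the negative TLR4 result, because it can also deplete stimulants that test misses. Wash 200 µl per milligram twice in endotoxin-free PBS, then tumble with protein for 8 hours at room temperature. Pilot this for stability and yield, as the conditions are not broadly tested.
3. Remove the beads, sterile-filter, requantify and freeze aliquots. Otherwise, lost protein could resemble improved purity.
4. Compare matched dilutions of both samples on THP-1 NF-κB reporters supplemented with TLR4, MD2 and CD14. Do not substitute the parent line, which can be sensitive to synthetic lipopeptide yet nearly miss these contaminants.
5. Read live-cell fluorescence after 24 hours, using 50,000 cells per 100 µl. Include buffer, ultrapure LPS and lipopeptide to establish baseline and responsiveness.
6. Accept batches that match buffer at the assay dose. Otherwise, use fresh resin or mammalian expression. Traces may persist, so give the monocytes an identically processed empty-vector control as well.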